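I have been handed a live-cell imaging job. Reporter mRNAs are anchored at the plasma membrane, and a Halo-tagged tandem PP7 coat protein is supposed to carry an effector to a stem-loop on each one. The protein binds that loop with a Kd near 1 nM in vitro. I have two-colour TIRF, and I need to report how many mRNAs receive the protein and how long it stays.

That affinity tempts me to image slowly, but in cells I should expect visits of only about 3 to 4 s, with the loop repeatedly reoccupied. Slow frames would miss visits, and bridging gaps would merge different molecules. For dwell, I will label sparsely and image one loop about every 0.3 s. Disappearance usually means dissociation, which I will check by varying laser power and weakening the loop. Separately, with dense labelling, I will count mRNAs showing any visit of at least 8 s within 5 min. That timescale comes from one system, so I will remeasure it.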